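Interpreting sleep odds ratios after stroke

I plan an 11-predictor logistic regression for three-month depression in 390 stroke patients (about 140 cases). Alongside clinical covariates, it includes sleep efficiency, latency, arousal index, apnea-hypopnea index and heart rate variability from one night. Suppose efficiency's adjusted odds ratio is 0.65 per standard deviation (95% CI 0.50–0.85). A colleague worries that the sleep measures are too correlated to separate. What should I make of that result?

Let's start with what regression needs. It works most cleanly with predictors that vary separately, as in a designed experiment, but it only requires that each retain some variation the others cannot explain. Our sleep measures certainly overlap: long latency lowers efficiency, and apneas cause arousals. Yet efficiency also depends on time spent awake after sleep onset, which none of the others measures directly. We would be in trouble if we added that too, because efficiency would then be nearly determined by the other terms.

We can size up the overlap from the interval itself, since collinearity shows up as a larger standard error. Limits of 0.50 and 0.85 imply a standard error of about 0.135 on the log odds scale. With 140 cases and 250 non-cases, an entirely uncorrelated standardised predictor would give roughly one over the square root of 390 × 0.36 × 0.64, or 0.106. Squaring the ratio gives a variance inflation of roughly 1.6, and some of that comes simply from having other useful predictors in a logistic model. Severe collinearity, with inflation of five to ten, would give standard errors around 0.24 to 0.33 and an interval reaching or crossing one. We don't have that.

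We also rely on having enough outcomes for the interval to be trustworthy. About 13 cases per predictor is reasonable for this prespecified model, so any small-sample exaggeration should be slight beside the effect.

We can therefore take the result as it stands. Each standard deviation of higher sleep efficiency is associated with about 35% lower odds of depression, plausibly 15% to 50% lower, holding the other predictors fixed. The interval already includes the cost of their correlation, and reporting efficiency's variance inflation factor should reassure your colleague. Arousal index and apnea-hypopnea index may be harder to separate from each other, but that would not undermine this adjusted association.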